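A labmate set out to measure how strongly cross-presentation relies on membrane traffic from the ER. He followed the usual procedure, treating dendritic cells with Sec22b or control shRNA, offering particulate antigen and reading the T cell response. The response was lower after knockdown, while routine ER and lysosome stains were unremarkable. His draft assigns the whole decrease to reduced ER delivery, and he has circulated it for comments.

The draft may credit ER delivery with an effect that partly belongs to storage endosomes. These vesicles, which bear insulin-regulated aminopeptidase (IRAP) and syntaxin 6, can virtually vanish after Sec22b knockdown without disturbing his stains. Cells lacking IRAP degrade phagocytosed antigen sooner and cross-present badly despite receiving ER proteins on their phagosomes. His data cannot reveal the size of any overestimate.

The essential addition is a cell-by-cell comparison with residual Sec22b. He should co-label Sec22b with IRAP and with syntaxin 6, which shows whether more than IRAP is affected. The panel also needs GM130, an unchanged control such as TAP1 or LAMP1, and optionally EEA1 for selectivity. Both cultures require identically acquired, unsaturated confocal stacks of ten planes or more. He should then plot mean marker intensity against Sec22b for every cell. Depletion predicts strong positive correlations for both storage markers, with a weak one for EEA1 and a negative one for GM130. Preservation of both storage markers would largely answer this objection.

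Some syntaxin 6 resides in the trans-Golgi network. To separate relocation from loss, he should calculate integrated density per area on sum projections and compare the outside-Golgi to inside-Golgi ratio across treatments.

Depletion would call for a maturation assay, using a 20-minute ovalbumin bead pulse and chases of zero and 40 minutes. On flow cytometry of isolated phagosomes, premature LAMP1 and Rab7 with faster ovalbumin loss would fit IRAP deficiency. Phagosomal TAP or calnexin would report ER delivery independently. IRAP-knockout cells are the best comparator, as inhibiting the enzyme does not reproduce the maturation change.

This remains a plausible confounder whose causal role is untested. It rests on mouse cell imaging with one hairpin that may act off target. He should therefore verify his phenotype by Sec22b knockout, or rescue both endosomes and presentation with a hairpin-resistant construct.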